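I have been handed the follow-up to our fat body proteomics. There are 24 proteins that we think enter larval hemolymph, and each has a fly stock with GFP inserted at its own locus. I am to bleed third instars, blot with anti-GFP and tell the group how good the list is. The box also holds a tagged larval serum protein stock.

What would a blank lane mean? A tag can hinder secretion or be clipped off, and background can bury a faint band, so I could miss half or more of the real proteins. That very abundant serum protein will show only that the blot worked.

I need at least five established hemolymph proteins with similar endogenous tags, spanning my candidates' abundance, size and processing. I'll bleed and blot everything identically, adding untagged larvae for background and intracellular GFP larvae for leakage. A hit must be reproducible, at fusion size, absent from untagged larvae and above leakage.

If k of n known proteins appear, keeping the blank ones in n, my sensitivity is s = k/n. A perfect list would then give about 24 × s hits, and that is my benchmark. Were s one half, twelve hits would fit an entirely correct list. So few controls make this rough, so I'll report a Wilson interval.

Blank candidates stay inconclusive, even highly transcribed ones, since plentiful RNA doesn't guarantee an intact tag in hemolymph.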